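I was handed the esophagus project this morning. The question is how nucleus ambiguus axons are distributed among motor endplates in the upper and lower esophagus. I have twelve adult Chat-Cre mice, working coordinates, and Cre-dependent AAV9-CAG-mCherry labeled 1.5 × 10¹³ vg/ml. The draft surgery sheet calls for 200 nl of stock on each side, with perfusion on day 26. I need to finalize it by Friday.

My target organ is the esophagus, but the virus still goes into the ventrolateral medulla. AAV there can reportedly make mice suddenly ill two to three weeks on, so I could lose animals before day 26 despite clean surgeries.

Dose is titer × nanoliters × 10⁻⁶, which makes the draft 3 × 10⁹ vg per side. That is about ten times what cardiac tracing needs. I will add 2 µl of stock to 18 µl of cold sterile PBS and give three 50 nl injections, spaced 300 µm along the nucleus. That makes about 2.3 × 10⁸ vg, and I will begin on one side.

I am borrowing this recipe from heart work, and it guarantees neither safety nor esophageal coverage. A small pilot must therefore run to day 26. I will write down humane endpoints first, then watch weight, breathing and activity daily, especially after week one. Any late decline means less virus.

I will confirm mCherry in ChAT-positive ambiguus cells and immunostain the esophagus. If terminals are faint, I will work on detection first.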